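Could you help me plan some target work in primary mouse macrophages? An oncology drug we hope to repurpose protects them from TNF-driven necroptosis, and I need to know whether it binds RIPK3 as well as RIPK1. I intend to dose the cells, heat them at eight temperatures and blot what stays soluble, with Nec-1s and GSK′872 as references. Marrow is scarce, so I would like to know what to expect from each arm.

Expect Nec-1s to stabilize RIPK1, and expect the GSK′872 curve for RIPK3 to lie on the vehicle curve. That reference binds the isolated kinase without detectably shifting the endogenous protein, so an unchanged curve with your drug would tell you nothing. Order recombinant mouse RIPK3 kinase domain now.

Melt 6–12 µg in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. Compare vehicle, 30 µM GSK′872 and threefold dilutions of your drug from 30 µM. Then measure ADP production using 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 defining full inhibition. If the reference works in both assays and your drug works in neither, the kinase domain is probably not a target.

Spend your macrophages on RIPK1, giving 20 µM drug for an hour and heating for three minutes across 44–52 °C. My RIPK3 prediction rests on limited evidence from other cell types. If cells remain, check it across 49–57 °C and pursue any reproducible shift.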